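A drug analyst who recovers nearly all the radioactivity from plasma will naturally assume that the labelled metabolites survived extraction. However, a fragile one can disappear during a long workup, probably by decaying into another that keeps the label.

Similarly, the inhibitor lomitapide can lose its effect while standing with crude cell membranes before an assay, possibly because their enzymes consume it. In each case, what reaches the measurement is no longer what entered the procedure.

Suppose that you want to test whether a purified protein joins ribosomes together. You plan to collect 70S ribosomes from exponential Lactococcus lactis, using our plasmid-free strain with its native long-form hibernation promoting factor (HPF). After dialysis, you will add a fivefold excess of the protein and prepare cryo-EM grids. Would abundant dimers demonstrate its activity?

The starting material is identified before further handling, during which it may react unaided. The ribosomes correspond to the metabolite or inhibitor, and dialysis to the workup or wait, though the change here is assembly. Monomers bearing an HPF dimer probably capture vacant ribosomes, and your protein would get the credit.

This strain's dialysed 70S fraction may show abundant true 100S dimers with nothing added, so the result alone would prove no activity. Shorter handling, useful in the two drug assays, is unproven here because the step at which pairing occurs is unknown.

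1. Image a buffer-only aliquot, handled identically, and confirm any pairs by their reproducible 30S–30S contact.
2. For dimer-free starting material, prepare ribosomes from a strain lacking HPF.
3. Hand-count dimers (D) and monomers (M) with and without your protein, at equal ribosome concentrations, and compare 2D/(2D+M).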